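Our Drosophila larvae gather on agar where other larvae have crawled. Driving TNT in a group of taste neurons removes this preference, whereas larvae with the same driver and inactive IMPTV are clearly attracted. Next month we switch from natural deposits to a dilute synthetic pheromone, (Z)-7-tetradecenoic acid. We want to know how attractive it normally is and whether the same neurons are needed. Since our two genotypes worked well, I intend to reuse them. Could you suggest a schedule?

Start this week by crossing UAS-TNT to your driver's empty landing site, so that you have non-expressing larvae in a matched background. IMPTV animals can still approach natural deposits yet respond only partially to a dilute synthetic cue. Relying on them could make your compound look less attractive than it is.

In the first testing week, select the concentration from a dose-response curve in the new larvae.

In the second, run those larvae (B) together with IMPTV (I), TNT (T) and driver-only animals. Each plate contributes one value, pheromone time minus control time, divided by total time.

In the third, estimate the differences with Tukey intervals. Quote B as normal attraction and B − T as the overall deficit. Given similar expression, I − T measures the contribution of synaptic block, while B − I measures impairment that needs no cleavage. If I and T are equally depressed, the neurons' role remains open.

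Keep the fourth week for another silencer and, if I is low, for UAS-IMPTV without GAL4. Recheck B − I whenever the driver, stimulus or dose changes.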